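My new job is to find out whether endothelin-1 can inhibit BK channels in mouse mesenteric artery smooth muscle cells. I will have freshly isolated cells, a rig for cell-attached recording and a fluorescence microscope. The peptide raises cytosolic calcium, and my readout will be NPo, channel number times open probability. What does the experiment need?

Most people would record a baseline, add the peptide and compare. If that gives clear inhibition, it will do for me too. A flat trace would leave my question open, though. In rat renal arteriolar smooth muscle, angiotensin II also raises calcium and leaves BK activity unchanged, yet cuts it by about 90% once ionomycin holds calcium high.

That pattern isn't established for my peptide or my cells, so I will treat ionomycin as something to try. In saline with 1.8 mM calcium, I will record baseline, add 1 µM ionomycin, let activity level off, and apply endothelin-1 with the ionophore still present. Other cells will get vehicle at that moment, so I can tell inhibition from fading. I also need calcium imaging to check whether endothelin-1 produces any further rise on top of ionomycin.

My calculation will be 1 − NPo(peptide plus ionomycin)/NPo(ionomycin), and I will describe any fall beyond vehicle as inhibition at high calcium. If the peptide alone leaves activity flat, I will run this sequence before writing down a negative conclusion.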